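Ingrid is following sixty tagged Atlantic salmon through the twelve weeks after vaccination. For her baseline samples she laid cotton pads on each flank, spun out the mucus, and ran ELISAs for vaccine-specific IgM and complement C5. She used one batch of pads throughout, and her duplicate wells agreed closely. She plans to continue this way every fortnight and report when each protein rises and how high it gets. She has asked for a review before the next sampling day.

Absorption is gentle enough for repeated sampling, but Ingrid needs to choose an absorbent for each protein. Materials hold back different proteins, and using one batch merely repeats the loss. In salmon mucus, cotton tends to lose both her targets, medical wipes preserve specific IgM but lose C5, and gauze does the reverse. A constant proportional loss might preserve rankings, but it would lower her peaks and could hide an early rise.

Wipes for IgM and gauze for C5 are sensible starting points. The evidence covers few products and supplies no correction factor, so she should measure recovery herself:

1. Scrape mucus from about twenty spare fish, including vaccinated ones with measurable specific IgM.
2. Divide each sample into 300 µL aliquots, one per material and one control.
3. Load these into 0.45 µm centrifugal filters holding comparable amounts of absorbent, with none in the control.
4. Spin at 13,000 × g for ten minutes at 4°C, then assay both proteins, keeping matched aliquots on one plate.
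5. Read concentrations from a standard or reference dilution curve and calculate percentage recovery as 100 × absorbent concentration / control concentration.
6. For each protein, choose a material with high, consistent recovery in weak and strong samples. One material will do only if it passes for both.

After confirming that her choices yield enough liquid without harming skin, she should lay separate 2.5 × 7 cm pieces on untouched skin for about fifteen seconds. Each material needs a fixed position, since IgM can read higher near the tail. Each piece goes into its own filter tube on ice and is spun within two hours. Filtrates stay unpooled, are labelled by analyte, and are frozen at −80°C.

In vaccinated fish, IgM at 1:2 should exceed the negative control by three standard deviations. Otherwise she should consider an amplified ELISA, since serum is a poor substitute. Her cotton baselines will not be directly comparable with the new samples.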